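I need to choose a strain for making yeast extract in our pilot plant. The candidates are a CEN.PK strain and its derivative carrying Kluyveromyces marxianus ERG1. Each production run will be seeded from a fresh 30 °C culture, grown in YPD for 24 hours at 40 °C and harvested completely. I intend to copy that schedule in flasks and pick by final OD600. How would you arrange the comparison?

Go ahead with your single shift. This ERG1 replacement takes until the third daily passage at 40 °C to show a density advantage, which matters when cells are carried from one hot culture into the next. Your runs always begin with cells from 30 °C and end a day later, so the first hot batch is exactly what you should measure.

Preculture five colonies per strain at 30 °C, inoculate at OD600 0.1, and read after 24 hours at 40 °C. Apply a two-sided Welch's t-test, and keep the parent unless the derivative wins that batch.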